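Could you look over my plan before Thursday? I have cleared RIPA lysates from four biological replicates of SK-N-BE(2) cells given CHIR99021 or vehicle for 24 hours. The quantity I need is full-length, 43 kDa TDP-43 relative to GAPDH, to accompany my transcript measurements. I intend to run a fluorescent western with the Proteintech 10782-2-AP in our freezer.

Your only target is the 43 kDa band, which that antibody detects well. Abcam ab57105 becomes the better starting choice when measuring the scarce endogenous 35 kDa fragment, which the polyclonal can miss, although laboratories disagree on this. Your question does not depend on that fragment, so proceed as planned.

Use a fluorescent anti-rabbit secondary, subtract local background, divide TDP-43 by GAPDH, and express the ratios relative to vehicle. Check performance in your own hands with a short lysate dilution series, confirming that both bands are unsaturated and scale with loading.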